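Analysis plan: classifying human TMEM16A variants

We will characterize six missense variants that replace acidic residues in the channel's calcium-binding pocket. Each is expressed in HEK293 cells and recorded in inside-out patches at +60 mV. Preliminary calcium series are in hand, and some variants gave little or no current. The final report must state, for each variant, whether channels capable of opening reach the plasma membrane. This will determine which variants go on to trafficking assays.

Channel presence will be judged with the activator that the variants affect least, regardless of its potency on wildtype. High calcium is unsuitable because pocket mutations can abolish the response even at 10 mM. Strontium prefers the same oxygen ligands and fails along with it. Our candidate is cadmium, which is roughly a thousand times weaker than calcium on wildtype but can open mutants that neither of those ions opens. It requires no introduced cysteine. This knowledge comes from mouse single mutants, so we will check it on the human protein.

**Solution.** We will prepare 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2, without EGTA or other chelators. Millimolar dosing is essential, since 100 µM barely activates wildtype.

**Pilot.** Wildtype and the most impaired variants will receive 10 µM to 10 mM cadmium at +60 mV. We will fit I = Imax/[1 + (EC50/c)^h], with concentration c and Hill coefficient h. Curves lacking a plateau will yield only a lower bound on EC50. We will adopt cadmium if it remains effective on the impaired variants, and otherwise screen chemically different ions.

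**Recording.** Every patch will receive its calcium series first and cadmium last. A cadmium current will count only if it reverses on washout and is absent from untransfected patches.

**Classification.** A variant responding to cadmium but not calcium will be scored as present and able to open, with impaired calcium activation. One responding to neither will be scored as unresolved, especially if rundown is possible.

**Limits.** We will not treat cadmium currents as maximal or as evidence of an intact pocket. Any suggestion that a residue contacts the ion will require several substitutions tested with calcium, strontium and cadmium. Ion-dependent shifts and severe effects of charge reversal would support contact without proving it.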